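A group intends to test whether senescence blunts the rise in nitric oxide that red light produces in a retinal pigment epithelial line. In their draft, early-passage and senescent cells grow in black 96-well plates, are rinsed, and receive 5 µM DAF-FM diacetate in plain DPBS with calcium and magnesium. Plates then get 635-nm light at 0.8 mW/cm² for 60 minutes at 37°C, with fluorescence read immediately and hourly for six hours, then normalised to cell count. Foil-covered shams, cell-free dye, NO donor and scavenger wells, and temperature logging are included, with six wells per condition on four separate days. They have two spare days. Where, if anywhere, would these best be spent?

An hour of illumination followed by six hours of readings leaves the cells in plain DPBS for at least seven hours. Calcium and magnesium help them stay attached, but the buffer supplies no glucose or amino acids. Nitric oxide synthase needs arginine and NADPH, and release of nitric oxide from mitochondrial stores or nitrite also depends on metabolic state. Senescent and early-passage cells differ in size, reserves and energy demand, so they may run down at different rates.

Several other risks are already covered. Heating should be slight at 0.8 mW/cm², and temperature is logged. Direct effects of light on the dye are unlikely at 635 nm and would show in the cell-free wells. The scavenger tests whether the signal depends on nitric oxide, while shams of each cell type account for baseline autofluorescence. Larger senescent cells may hold more dye, but the donor wells give a way to judge that. Four separate days provide reasonable replication.

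All of those controls could behave perfectly while starvation produced the expected result. The shams starve too, but subtracting them removes only baseline drift and cannot restore a light response that the cells have lost. The donor makes nitric oxide without needing healthy cells, and a cell count can include attached but depleted ones. A smaller rise in senescent cells could thus reflect poorer tolerance of DPBS, and a real difference could vanish if both populations fade. Neither outcome is certain, but the draft could not distinguish them from the biology of interest.

The two days are best spent on the buffer, before the main experiment. Run both cell types, lit and sham, through the full time course in plain DPBS and in DPBS supplemented with glucose and arginine, ending with a viability stain. If supplementation changes the light response or survival, use it for all four experimental days, shortening the readings to the period of good viability if necessary. If the buffers agree and both populations stay healthy, the draft can stand.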